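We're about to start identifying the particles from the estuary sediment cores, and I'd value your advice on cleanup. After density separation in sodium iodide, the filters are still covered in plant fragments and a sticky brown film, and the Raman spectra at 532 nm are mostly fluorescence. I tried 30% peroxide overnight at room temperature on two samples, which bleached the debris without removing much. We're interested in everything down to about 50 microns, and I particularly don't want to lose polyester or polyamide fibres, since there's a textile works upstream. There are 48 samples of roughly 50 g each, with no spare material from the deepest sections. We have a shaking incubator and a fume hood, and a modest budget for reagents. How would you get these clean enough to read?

I'd use Fenton's reagent, then cellulase. Test it first on shallow sediment spiked with polyester and polyamide fibres, alongside blanks.

1. Rinse thoroughly on 20 micron steel mesh, because leftover iodide decomposes peroxide.
2. In the hood, add 20 mL of 30% peroxide gradually to the residue in 20 mL of 0.05 M iron(II) sulfate at pH 3. It can boil over, so use an ice bath to stay below 40 °C. Rinse after 30 minutes, and repeat if the film persists.
3. Shake with technical cellulase in pH 5 acetate buffer at 40 °C for three days, adding pectinase for stubborn fragments.
4. Rinse, repeat the density separation and spread over several filters.

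Avoid hot alkali and strong acids, which attack your fibres. If fluorescence persists, try photobleaching, 785 nm or micro-FTIR.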